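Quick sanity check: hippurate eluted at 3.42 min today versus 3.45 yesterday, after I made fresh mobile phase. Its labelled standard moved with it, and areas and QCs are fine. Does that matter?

No, that doesn't matter. A shift of 0.03 min is about two seconds, or under 1%, which is normal with fresh mobile phase. Tiny differences in pH or organic content are enough to move hippurate that much. The labelled standard moving with it supports the peak's identity, and your areas and QCs show that quantitation is unaffected.

Make sure the peak still sits comfortably inside its acquisition and integration windows, note the new batch in your log, and carry on. I'd only investigate if retention kept drifting beyond your method's tolerance, the peak shape changed or the QCs began to fail.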